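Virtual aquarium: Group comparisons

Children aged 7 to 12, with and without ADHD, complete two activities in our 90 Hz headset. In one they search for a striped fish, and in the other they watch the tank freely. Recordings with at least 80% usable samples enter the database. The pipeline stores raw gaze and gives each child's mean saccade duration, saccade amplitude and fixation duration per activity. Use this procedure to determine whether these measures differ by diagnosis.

1. Analyze each activity separately, because tracking may be balanced in one and unequal in the other.
2. For each child, divide invalid samples by total samples in the analyzed period and multiply by 100. Do this even though everyone met the entry rule. Saccades last about five samples and fill little of the session, so losses below 1% can distort them if the gaps fall nearby.
3. Compare the groups' percentages with a Wilcoxon rank-sum test and graph every outcome against them. Long saccades meet more gaps, so the group with poorer tracking can appear to make briefer, smaller movements. Tightening the entry rule may leave that imbalance in place.
4. Fit `outcome ~ group + age + sex` as the reference. With one row per child, no random intercept is needed.
5. Fit `outcome ~ group + age + sex + percent_invalid`, keeping loss continuous. This step matters most and is mandatory when loss differs by group. Do not skip it on the grounds that fidgeting is part of ADHD. When fidgeting makes the camera miss half a saccade, the shortened value is an instrument error.
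6. Tabulate both group estimates and the loss slope with 95% confidence intervals. A p-value can rise because the estimate shrank or because correlated predictors widened its interval, and readers need to see which happened.
7. Inspect the overlap in loss, since regression cannot rescue groups that have none. If a handful of children control the slope, rerun without them or substitute `log(1 + percent_invalid)`.
8. Reserve "robust to data loss" for differences that survive step 5. Describe the rest as not separable from tracking quality, because loss may follow symptom severity and adjustment may remove real effects.

Direct evidence for the clipping mechanism is thin, so judge the impact from your own two fits.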